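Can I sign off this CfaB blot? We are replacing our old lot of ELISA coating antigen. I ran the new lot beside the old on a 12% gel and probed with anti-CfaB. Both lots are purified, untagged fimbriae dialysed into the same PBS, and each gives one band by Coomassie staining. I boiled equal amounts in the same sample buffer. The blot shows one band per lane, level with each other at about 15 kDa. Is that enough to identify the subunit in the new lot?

Yes, the direct comparison is appropriate, and you can record the identity check as passed.

Band position needs more care when one lane holds whole-cell lysate and the other holds purified protein. Something in lysate can slow CfaB, so the correct protein may appear above its standard. In that situation, you would mix the standard into lysate from a strain lacking CfaB and use that band as the reference.

Your two lots are both purified and in the same buffer, with equal loads and the same treatment. Neither lane contains lysate to shift the band, so a spiked lysate control would add nothing to your decision. The same protein should run to the same place, and yours does. Recognition by the antibody at the expected mass, level with the established lot, is the usual evidence for identity.

Save the blot and stained gel with the lot numbers and amounts loaded. Then carry on with your normal ELISA comparison of the lots, since a denaturing blot does not tell you how well an antigen coats a plate.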